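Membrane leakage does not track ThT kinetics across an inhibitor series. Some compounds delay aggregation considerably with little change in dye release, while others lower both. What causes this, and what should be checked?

Most likely your compounds inhibit different microscopic steps. ThT reports fibril mass, whereas leakage usually comes from a small oligomer population. Blocking primary nucleation delays aggregation without much changing the eventual oligomer yield, and blocking elongation can even increase it. Blocking secondary nucleation can lower both signals, because it is often the main source of oligomers. It may barely change leakage, though, if the most active ones come from primary nucleation.

Sampling time is the next possibility, since a fixed time catches each reaction at a different stage. Measure leakage at five or six points scaled to each reaction's half-time, and compare peak heights and areas under the curves. Use fresh aliquots, as oligomers change on storage.

Assay interference is the third, and the quickest to exclude, so check it first. Add each compound to preformed fibrils with ThT. An immediate drop suggests quenching or displacement, in which case measure soluble protein after pelleting instead. Also test each compound on liposomes alone, before and after Triton, at matched DMSO, to reveal direct leakage or dye quenching. Then add it to an already active sample just before the leakage assay. Protection there suggests that it acts on the membrane or existing oligomers.

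To identify the step, run three or four compound concentrations unseeded, with about 2% seeds and with about 30% seeds. A delay that disappears with light seeding indicates primary nucleation. One that survives light seeding but disappears with heavy seeding indicates secondary processes, and a reduced initial slope with heavy seeding indicates elongation. Start with two compounds from each class to keep this manageable. If a secondary-nucleation inhibitor lowers leakage more than its kinetic effect predicts, it may be neutralising oligomers from either route. Suspect a primary origin if untreated activity rises before fibrils grow, falls with light seeding and survives an unrelated secondary-nucleation inhibitor.

Make sure leakage falls when you dilute the untreated sample, because a saturated assay hides real reductions. If the mismatch remains unexplained, spin the samples and test supernatant, resuspended pellet and fresh monomer separately. Activity from monomer would suggest that it disrupts the membrane directly or aggregates there, so you should repeat the kinetics with liposomes present.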